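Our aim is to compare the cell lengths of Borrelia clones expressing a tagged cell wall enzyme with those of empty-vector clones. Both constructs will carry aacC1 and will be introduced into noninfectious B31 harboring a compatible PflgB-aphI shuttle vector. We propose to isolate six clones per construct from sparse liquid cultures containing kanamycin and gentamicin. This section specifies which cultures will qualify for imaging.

Growth at the standard 40 µg/mL gentamicin will not qualify a culture. This parental type grows at that dose in liquid without aacC1, requiring roughly 80 for inhibition, about four times as much as strains with unrelated markers. Before transformation, we will titrate the parent twofold from 10 to 320 µg/mL at the selection's density, medium and duration. We will retain 40 if it prevents growth, and otherwise first try an inhibitory dose of at least 80. Only PCR-confirmed clones from selections with a negative no-DNA control will be imaged.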